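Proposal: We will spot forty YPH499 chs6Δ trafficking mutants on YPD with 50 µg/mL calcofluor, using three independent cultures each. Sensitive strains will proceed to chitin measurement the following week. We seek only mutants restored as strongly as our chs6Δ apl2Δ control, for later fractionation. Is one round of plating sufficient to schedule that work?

Review: A test set by a strong responder can leave weaker ones beneath its threshold, much as an antibody stain validated on bright tumour cells misses dim ones. These plates may indeed hide partial suppressors. A search for those would need neutral-buffered synthetic complete medium at 50 µg/mL, rather than YPD at 100 µg/mL, which can inhibit mutants with unchanged chitin.

You want only restoration matching apl2Δ, however, and your plates detect that level. A weak suppressor would be rejected whether you saw it or not, so the shortlist is unaffected. Keep YPD at 50 µg/mL, score the single triplicate round on days two and three, and book the chitin measurements as proposed.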